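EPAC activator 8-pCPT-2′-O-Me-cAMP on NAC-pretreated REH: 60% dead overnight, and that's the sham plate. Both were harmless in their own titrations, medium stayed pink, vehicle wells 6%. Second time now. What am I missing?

My first suspect is the combination. NAC plus this analog or 8-CPT-cAMP can drive REH into apoptosis though each is harmless alone, apparently independently of ROS scavenging. If you need an antioxidant, switch to 100 µM ascorbate, or try 100 µM Trolox. Lowering NAC may not be enough.

Run vehicle, each agent and the old and new combinations unirradiated, with identical timing and density, reading annexin V/PI at 4 and 18 hours. Reject any pair that kills clearly more than its components, since subtracting that background won't rescue the interpretation.

If NAC alone now kills, suspect longer contact, lower cell density or older stock. It can generate peroxide in medium, and it reduces MTT and resazurin, which can hide toxicity. Test for rescue with catalase (500 U/mL) or NAC washout. Use fresh stock at pH 7.4, since pink medium only excludes gross acidification.

If you're using the AM ester, which releases formaldehyde, drop to 1 to 5 µM or switch to the parent compound, still without NAC.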